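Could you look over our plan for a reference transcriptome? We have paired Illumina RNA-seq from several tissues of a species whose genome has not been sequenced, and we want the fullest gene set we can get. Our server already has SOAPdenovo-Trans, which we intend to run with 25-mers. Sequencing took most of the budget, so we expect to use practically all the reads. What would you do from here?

Be ready to give up nearly a quarter of those reads. At k = 25, SOAPdenovo-Trans may find only about half as many conserved BUSCO genes after minimal trimming as after strict trimming. Keeping almost everything suits Trinity and Trans-ABySS, where it slightly improves completeness, and either is a safer default if you can install it.

If you stay with your current program, correct the raw files with Rcorrector, saving the originals for variant analysis. Then clip adapters in Trimmomatic and apply SLIDINGWINDOW:4:15 followed by MINLEN:30.

Assemble those reads at k = 21 and with multiple k-mers too. Either can equal or surpass Trinity, so run Trinity alongside for comparison. Use every tissue, and try both pooling the reads and merging and clustering separate assemblies, judging by complete and duplicated BUSCO genes.

The Q15 threshold is not a proven optimum. Confirm it by building light and strict versions from the same libraries and scoring BUSCO recovery, complete open reading frames and reads mapping back.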